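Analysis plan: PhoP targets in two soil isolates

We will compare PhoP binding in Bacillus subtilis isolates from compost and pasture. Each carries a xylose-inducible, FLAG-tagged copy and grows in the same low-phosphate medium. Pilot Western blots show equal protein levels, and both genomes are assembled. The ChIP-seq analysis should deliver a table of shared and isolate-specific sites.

Run replicated ChIP-seq on both isolates at a low xylose dose giving clean peaks and at about fourfold more, measuring phosphorylation on Phos-tag gels at each. Despite equal protein, phosphorylated fractions can differ about fivefold, hiding sites in either isolate.

Using identical thresholds, score a site as shared if it passes in each isolate at either dose. Interpret each site's enrichment alongside phosphorylation, separating promoter from non-promoter peaks, and never infer activity from peak counts. Findings vary between laboratories, so check which sites change in a kinase-deficient mutant of the more phosphorylated isolate.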